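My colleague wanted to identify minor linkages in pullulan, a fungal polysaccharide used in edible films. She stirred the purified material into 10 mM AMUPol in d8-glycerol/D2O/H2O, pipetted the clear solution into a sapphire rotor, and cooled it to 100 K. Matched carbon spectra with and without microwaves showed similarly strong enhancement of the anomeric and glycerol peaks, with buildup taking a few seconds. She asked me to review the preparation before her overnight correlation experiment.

A hasty verdict would reject this sample because it is fungal and was only stirred, sending her back to repeat a sound preparation.

Stirring can indeed fail with intact mycelium. There, dense and partly hydrophobic walls probably keep the radical from reaching the polymers, so the wall may stay unenhanced regardless of mixing time. The remedy for that material is 10–15 minutes of grinding in the radical solution.

Her sample, however, went into the rotor as a clear solution of purified polymer. The chains and radical already share one liquid, and no wall stands between them. Her measurements agree, since the anomeric peaks belong to the pullulan itself and are enhanced about as much as the solvent. A mortar would add handling losses without improving access.

She should proceed with the rotor as prepared. She can report ε = I(on)/I(off) from the anomeric peaks, set the recycle delay to about 1.3 times their buildup time, and choose the number of scans from the observed signal-to-noise ratio. The overnight experiment can go ahead.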